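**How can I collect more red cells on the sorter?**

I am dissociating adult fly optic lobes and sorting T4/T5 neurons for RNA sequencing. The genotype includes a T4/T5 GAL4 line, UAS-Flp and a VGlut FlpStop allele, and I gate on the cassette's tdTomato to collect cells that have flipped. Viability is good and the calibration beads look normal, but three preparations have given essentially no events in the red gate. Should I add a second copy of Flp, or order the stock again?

**Best answer**

Hold off on both. Your gate assumes that GAL4 and Flp are enough to turn a cell red, but this reporter sits inside VGlut, and T4/T5 neurons are cholinergic. A cell that shuts down a locus appears able to shut down a UAS reporter within it, so your sorter could be discarding flipped cells.

1. Look up each host gene you plan to use in T4/T5 transcript data. Keep transmitter genes and receptors apart, since cholinergic cells can express the GABA receptor Rdl.
2. Write a prediction for each allele. I would expect little or no red from VGlut or Gad1 here, whereas a working pairing, probably ChAT in your case, typically labels about 70–95% of cells.
3. Add an independent UAS-GFP and gate on live, single, green cells. For each preparation, divide double-positive events by all green events. That fraction is only a lower bound on inversion.
4. Cross your VGlut allele to nSyb-GAL4 with UAS-Flp and image intact brains. A sound allele should label many neurons in a reproducible pattern of its own, rather than lighting up everything.
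5. At the same time, run your T4/T5 driver and Flp with an allele known to label those neurons, using the same dissociation and gates.

If both controls are red and your combination is not, the components work, and zero is a valid result for that locus in those cells. No red with nSyb-GAL4 points to the stock or cross. No red with the known allele points to the driver, Flp or detection.

To learn whether the dark cells have flipped, sort on GFP and run orientation-specific PCR. That test matters because silencing is still a hypothesis, based on two loci in one other cell type, and the cassette might instead fail to invert in certain cells.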